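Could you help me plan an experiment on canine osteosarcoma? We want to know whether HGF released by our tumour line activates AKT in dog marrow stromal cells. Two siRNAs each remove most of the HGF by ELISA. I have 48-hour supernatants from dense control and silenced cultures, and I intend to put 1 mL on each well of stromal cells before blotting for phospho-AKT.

Find the working dose first. Dense tumour cultures can yield medium so strong that residual HGF and other growth factors keep AKT fully activated, hiding a successful knockdown.

Test control supernatant undiluted and at 1:5, 1:20, 1:50 and 1:100, going on until phospho-AKT weakens. Select a dose just under the plateau and well clear of background, which may be undiluted if the medium is weak. Use that same dose for control and silenced samples in fresh replicates, diluting with serum-free medium. State the dose and any undiluted result, and limit your conclusion accordingly.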